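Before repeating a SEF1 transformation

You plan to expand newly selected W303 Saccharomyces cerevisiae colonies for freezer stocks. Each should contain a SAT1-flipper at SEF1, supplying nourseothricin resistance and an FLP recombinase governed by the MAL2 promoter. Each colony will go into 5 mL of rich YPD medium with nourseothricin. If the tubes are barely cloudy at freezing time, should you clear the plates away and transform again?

Save the plates. Correct W303 clones with this SEF1 insertion grow poorly in liquid nourseothricin medium, although they grow on solid medium containing the drug.

Restreak on YPD agar with 10 or 75 µg/mL nourseothricin, making sure the dose prevents the untransformed strain from growing, and check the insertion by PCR. Use selective broth only after a side-by-side test shows that a confirmed clone grows well at a dose that stops its parent. Failing that, try scraping selective patches to gather cells for freezing. Keep all clones with the correct PCR result.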